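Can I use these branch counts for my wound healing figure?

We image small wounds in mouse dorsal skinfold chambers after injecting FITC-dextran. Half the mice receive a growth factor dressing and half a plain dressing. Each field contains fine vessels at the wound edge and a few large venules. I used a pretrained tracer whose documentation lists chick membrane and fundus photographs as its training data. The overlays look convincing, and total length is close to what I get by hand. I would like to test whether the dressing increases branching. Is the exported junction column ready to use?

In chamber fluorescence images, a model with that training can trace one thick vessel as a whole network and mark a single fork several times. Short false links add many junctions but little length, so counts can reach about ten times a manual count despite matching lengths and convincing overlays. Check your large venules first.

1. Decide which vessels count, particularly whether capillaries do, and apply that definition to both methods.
2. Take pilot images from both dressings, covering the range of widths. Select regions with the widest vessels and one fine-vessel region for comparison.
3. Have one person mark all the junctions before seeing any overlay. Different people include different vessels.
4. Follow each wide vessel in the overlay at high zoom. This is the key step. There should be one centerline, with junctions only where real branches leave. Loops, parallel tracks and rungs inside the lumen are false.
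5. Confirm that each real fork has one marker. Then look for traced artifacts and, last, missed branches. Keep separate tallies of false internal junctions, duplicates, artifacts and misses.
6. For identical regions, calculate automated/manual. Plot manual minus automated against the mean of the two, separately for branches and length. A downward slope means the excess grows with the count, so subtracting a constant cannot help.

A ratio that is stable across dressings may still allow a relative comparison. However, if your growth factor widens venules, it could appear to increase branching without adding a single branch. If false junctions are common or differ by group, trace by hand at roughly twelve minutes per image, retrain, or use length once validated. Merging markers or filtering out internal junctions is untested and would need checking on fresh images.

Don't simply divide by ten. The evidence is thin, and differing treatment of capillaries may explain part of that gap, so measure your own ratio.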